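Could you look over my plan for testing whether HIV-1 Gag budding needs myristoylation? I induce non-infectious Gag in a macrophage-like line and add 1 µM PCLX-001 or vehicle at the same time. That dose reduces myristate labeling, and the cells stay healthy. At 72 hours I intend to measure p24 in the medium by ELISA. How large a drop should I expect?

Expect p24 to rise, perhaps threefold, even if particles become undetectable. Unassembled Gag apparently leaves cells in soluble form, and ELISA counts it. That estimate comes from one engineered line, so measure both quantities yourself.

Clear the medium at 3,000 g for 10 minutes and save some for total p24. Pellet the rest through 20% sucrose at roughly 120,000 g for one hour at 4°C, then blot equal proportions for Gag. Divide total, pelleted and cellular Gag by their vehicle values. Judge budding by the pellet, provided cellular Gag holds steady.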